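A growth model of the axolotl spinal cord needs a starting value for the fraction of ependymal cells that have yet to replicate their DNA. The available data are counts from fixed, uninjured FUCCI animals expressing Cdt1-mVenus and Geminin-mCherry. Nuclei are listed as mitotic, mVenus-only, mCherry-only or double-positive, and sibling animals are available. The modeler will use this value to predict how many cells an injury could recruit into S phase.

Start with how the colors arise. A cell carries mVenus in G0/G1, gains mCherry at G1/S, loses mVenus during S, and regains it before dividing. The double-positive fraction D is therefore a sum:

D = F(G1/S) + F(G2/M).

Adding all of D to the mVenus-only fraction V would count replicated cells as unreplicated.

Replication history separates the two terms. G2/M cells left S phase at most one G2 plus M ago, roughly 9 hours here, whereas G1/S cells have not detectably started. EdU supplied for longer than that, ending at fixation, marks only the G2/M group, provided labeled daughters have not reached the next G1/S.

Label siblings accordingly and measure q, the EdU-negative share of nonmitotic double-positive nuclei. It follows that:

F(G1/S) = D × q

Unreplicated fraction = V + D × q.

The same reasoning supplies the controls. Mitoses and most mCherry-only nuclei should be labeled. Unlabeled mitoses call for a longer pulse, and many labeled mVenus-only nuclei call for a shorter one.

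Labs disagree about the second overlap, so confirm it by live tracking before fixing the model's input.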